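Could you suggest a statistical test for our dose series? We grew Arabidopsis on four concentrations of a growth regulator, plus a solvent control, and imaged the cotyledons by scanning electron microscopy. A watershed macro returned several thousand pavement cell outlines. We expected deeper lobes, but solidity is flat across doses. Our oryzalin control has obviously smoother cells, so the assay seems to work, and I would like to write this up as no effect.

Before choosing a test, find out which cells reached your table. A macro can lose or fragment sprawling, convoluted cells, which would flatten a real increase in lobing. Any test on its output inherits that loss. Oryzalin shows only that you can detect cells becoming simpler. The evidence for this bias is limited and comes from membrane-stained tissue, so measure it in your micrographs.

1. Display the masks over the originals. At each dose, tally missed and split cells and note their shapes.
2. With doses concealed, draw a line between opposite corners of each image and manually outline all whole, sharp cells along it. This independent sample matters most.
3. Calculate solidity as area divided by convex hull area. Since a line preferentially hits large cells, compare the macro's successes and failures within that sample.
4. Estimate each dose's difference from solvent with both methods, using seedlings as replicates.

Rely on the manual values if the failures are shape dependent or the answers differ. Write "no effect" only if the manual confidence intervals rule out a change you would care about.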